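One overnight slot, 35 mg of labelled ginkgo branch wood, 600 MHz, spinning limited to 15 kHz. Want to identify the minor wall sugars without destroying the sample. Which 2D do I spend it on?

I'd run a carbon refocused J-INADEQUATE with CP. It has no diagonal and shows bonded pairs, so you can trace minor sugars from their anomeric carbons despite the cellulose. CP suits wood because most of its mannan and xylan is fairly rigid.

Pack it damp in a sealed 3.2 mm rotor and spin at 14 to 15 kHz, cooling to keep the sample near room temperature. Start with a 1 ms contact, echo delays of about 2.2 ms on each side of the 180° pulses, 70 to 85 kHz decoupling within the probe's limits, and a 2 second recycle. Aim for 5 to 6 ms of indirect evolution, with enough width to avoid folding onto the sugars. About 400 rows of 64 scans takes 14 hours.

Spend twenty minutes optimising the echo delay and decoupling first, since losses there decide whether weak sugars appear. Acquire in blocks, so a fault won't cost you the night. If this is the branch's underside, look for compression wood galactan too, with C4 near 78.5 ppm. It may be too broad to trace fully, in which case try 30 ms CP-PDSD on both sides of the branch another time and subtract their slices at that shift.

Direct excitation with a 2 second recycle is better if you mainly want mobile pectic arabinose and galactose. If the double-quantum filtered 1D is weak after a few hundred scans, fall back on a 30 to 50 ms DARR, which is more sensitive but more crowded.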